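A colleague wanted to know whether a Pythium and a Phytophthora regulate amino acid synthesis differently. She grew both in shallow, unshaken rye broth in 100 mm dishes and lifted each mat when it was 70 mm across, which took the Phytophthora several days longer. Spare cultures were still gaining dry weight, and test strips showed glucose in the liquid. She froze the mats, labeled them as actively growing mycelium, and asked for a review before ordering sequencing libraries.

The harvest was probably too late, and neither check could be relied on to reveal it. Coverage is (colony diameter / dish diameter)², so her mats occupied 49% of the surface. In shallow rye broth, about half the free amino acids can be gone by 20%. Mats continue to gain weight after that supply is exhausted, possibly from internal reserves, and sugar can outlast it.

Treating both species alike does not protect her. A depleted Phytophthora can turn strongly to nitrate while a Pythium changes little, so the harvest itself could create the difference she is seeking. She needs to define the stage by measuring amino acids in the spent broth.

For the repeat, she should pour a single batch to a fixed depth, about 3 mm, and keep some uninoculated. She should first sample pilot dishes of each species between roughly 10% and 80% coverage. After filtering out hyphae and precipitating protein, she can measure amino acids and ammonium with an analyzer. Ninhydrin against glycine is cheaper, but includes ammonium in its signal. Dividing each reading by the uninoculated value gives the share left.

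She should then choose a size that leaves about half or more, trying 45 mm first and combining small mats for yield. Since plugs vary in vigor, every harvested dish needs its own broth sample frozen and assayed. Cultures outside a window chosen beforehand should be dropped before sequencing. A window of 40–70% is sensible, though unvalidated.

Finally, she should verify that the two species left similar concentrations and publish those values. Strong nitrate reductase expression would be a further warning for the Phytophthora alone. Half-depleted cultures are not proven to be unaffected, so her main findings deserve a check in younger mats.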